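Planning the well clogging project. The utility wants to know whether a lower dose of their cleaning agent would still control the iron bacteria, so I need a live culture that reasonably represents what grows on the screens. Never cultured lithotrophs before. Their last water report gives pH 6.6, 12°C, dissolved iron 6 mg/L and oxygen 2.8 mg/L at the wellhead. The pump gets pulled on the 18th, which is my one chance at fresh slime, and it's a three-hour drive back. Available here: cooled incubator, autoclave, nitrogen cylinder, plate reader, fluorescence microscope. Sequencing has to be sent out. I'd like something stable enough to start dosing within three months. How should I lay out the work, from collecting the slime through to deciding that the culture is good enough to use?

I'd aim for a mixed enrichment at 12°C and pH 6.6, in liquid tubes with an FeS-free shelf beside the plug. Your water suggests Gallionella and relatives living at about 90 µM oxygen and 110 µM iron, well above what a semisolid gradient band gets. In liquid, cells sink with their oxides, and the shelf keeps them off the FeS, where oxygen is nearly zero. Run gradient tubes too, since the shelf is unproven in cold wells and the screen may see less oxygen than the wellhead.

Make two practice batches before the 18th, using orange ditch floc. Match modified Wolfe's mineral medium to the well's Na, K, Mg, Ca and alkalinity, with 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace minerals. Without CO2, buffer with 10 mM MES, add filtered bicarbonate after autoclaving and check the final pH. Set 1 to 2 mL of medium with 0.5% agarose in a 10 mL tube. Tilt it 45° and set 0.5 to 0.8 mL of equal parts fresh, washed FeS and medium in 1.3% agarose on one side. Add 4 mL of liquid medium, with an air headspace. Check ferrous iron at the shelf in blanks by ferrozine, and oxygen if you can borrow a microelectrode, adjusting plug size or liquid depth toward well values. Gradient tubes take a flat plug under medium with 0.15% agarose.

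On the day, sample before any cleaning. Scrape slime from several spots, including the screen if reachable, into sterile jars filled with well water, and carry them back chilled. Collect about 10 L of water too. Freeze some slime for sequencing, fix some for microscopy and refrigerate the rest. That evening, inoculate day-old tubes in triplicate from 10^-1 to 10^-6, with blanks. Ask to leave coupons in the well or a wellhead flow cell, which gives you a second chance.

Expect shelf growth or bands in one to three weeks. Keep three lines from the low dilutions to preserve diversity, plus the highest positive shelf dilution for fewer heterotrophs, transferring every 10 to 14 days and checking with SYTO 13, since rust alone proves nothing. If they fade, make the top layer with filtered well water. Send cultures and original slime for 16S sequencing by week seven.

I'd call the culture ready when three successive transfers give similar growth timing and cell counts, growth depends on iron, and the slime's main iron oxidizers, which either format can miss, remain abundant. Sheath-forming Leptothrix ochracea is unlikely to persist, so if it dominates, use the field coupons instead.

Around week eight, start growing biofilm on coupons in ferrous iron-fed well water at the well's oxygen level, because agarose and FeS can consume the cleaner and loose cells overstate its effect. Compare zero, quarter, half and full doses at the utility's contact time, neutralize, and score regrowth in whichever tubes worked best. Confirm any promising dose on field slime before recommending it.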